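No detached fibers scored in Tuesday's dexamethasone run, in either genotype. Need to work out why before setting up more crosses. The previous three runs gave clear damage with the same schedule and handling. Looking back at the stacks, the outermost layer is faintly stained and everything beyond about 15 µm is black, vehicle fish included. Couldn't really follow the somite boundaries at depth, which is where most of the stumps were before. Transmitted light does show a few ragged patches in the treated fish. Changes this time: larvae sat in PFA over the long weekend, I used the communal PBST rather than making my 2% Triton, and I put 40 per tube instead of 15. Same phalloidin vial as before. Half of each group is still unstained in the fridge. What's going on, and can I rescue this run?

This looks like failed phalloidin penetration, and the unstained half should be rescuable. Vehicle fish are black at depth too, and the ragged patches suggest the damage is there. Tuesday's zero is unscorable, so I'll hold off on more crosses.

The likely causes, in order:

1. Too little detergent. Communal PBST is usually only 0.1% Tween or Triton, which won't open up larval muscle. Going back to fresh 2% Triton should fix most of this.
2. Overfixation. Three days in PFA can slow penetration and weaken staining, so these larvae need longer incubations.
3. Crowding. Forty per tube means poorer mixing and less phalloidin per fish, so I'll return to 15 or fewer.

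For the rescue:

1. Get the reserves out of PFA if they're still in it, and wash three times for 10 minutes.
2. Pilot five treated and five vehicle larvae, removing heads after any genotype labeling. Permeabilize in 2% Triton in PBS for 3 to 4 hours at room temperature, rocking.
3. Stain at my usual concentration for one to two nights at 4 °C, rocking in the dark, then wash well. Avoid methanol, which destroys phalloidin binding.
4. Re-permeabilize and restain a few of Tuesday's fish alongside, since those may be recoverable too.
5. Check that vehicle fish show fibers and somite boundaries down to my usual scoring depth, then process the rest identically and score blind.

If the pilot stains evenly, detergent or crowding was the problem. If it's still dark inside, fixation is the likely limit, and I'll try overnight Triton or a brief cold acetone treatment (about 7 minutes at −20 °C). The fallback is longitudinal cryosections, or DIC scoring of the ragged patches.

Before restaining, it's worth checking a few between crossed polarizers, since birefringence survives fixation and could confirm lesions today. Next time I'll fix overnight at 4 °C at most, then store in PBS.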